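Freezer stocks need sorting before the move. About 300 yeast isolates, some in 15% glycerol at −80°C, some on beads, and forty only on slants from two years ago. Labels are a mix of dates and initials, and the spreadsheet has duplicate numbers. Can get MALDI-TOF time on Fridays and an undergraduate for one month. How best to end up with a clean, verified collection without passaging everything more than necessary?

Make one new master collection, reviving each isolate once and using that same growth for identification and freezing. Start with the forty slants, since they are most at risk. If a streak fails, cover the slant with YPD broth, incubate for a few days and plate that.

Spend the first few days on inventory, working on dry ice. Photograph every label and give every tube a new unique number, keeping old identifiers in separate columns. Treat duplicate numbers as different isolates until records show otherwise.

Then run about 100 isolates a week for three weeks. On Wednesday, scrape the frozen stock or remove one bead without thawing, and streak onto YPD at 30°C. A parallel chromogenic plate helps reveal mixtures. On Friday, run duplicate MALDI spots with on-target formic acid, saving full extraction for poor scores. For pure cultures, suspend several colonies in YPD with 15 to 20% glycerol and freeze master and working vials with printed cryolabels. Restreak only mixed cultures, and leave the last Friday for repeats.

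MALDI confirms species but won't reliably distinguish strains, so important isolates with ambiguous histories need marker checks or genotyping. If time runs short, simply catalogue the well-documented frozen stocks and verify them on first use.

Move the two sets separately, and keep the originals until a sample of the new vials has grown afterwards.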